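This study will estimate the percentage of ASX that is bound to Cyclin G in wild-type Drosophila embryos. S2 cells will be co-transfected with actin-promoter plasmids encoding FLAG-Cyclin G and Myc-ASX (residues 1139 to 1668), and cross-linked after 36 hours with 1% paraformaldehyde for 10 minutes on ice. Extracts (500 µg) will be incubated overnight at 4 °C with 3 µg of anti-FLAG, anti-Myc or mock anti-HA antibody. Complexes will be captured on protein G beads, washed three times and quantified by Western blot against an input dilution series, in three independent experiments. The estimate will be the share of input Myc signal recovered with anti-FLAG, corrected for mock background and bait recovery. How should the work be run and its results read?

I'll trace the ASX that ends up in this number. It starts as a 530-residue fragment, expressed from a strong promoter in cultured cells alongside excess Cyclin G. The bound fraction depends on both concentrations, on competing partners and on the missing ASX domains, which may govern localisation and access. None of these is matched to an embryo, where they also vary with stage and tissue. The discrepancy could easily be tenfold or more, in either direction.

Next comes fixation. Ten minutes on ice captures only some complexes, and the rest may dissociate overnight. Cross-linked, chromatin-bound material may stay in the discarded pellet, so my input represents only extractable protein. Mock subtraction handles bead sticking, and bait recovery corrects for uncaptured Cyclin G, but neither restores lost complexes.

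At the blot, I would reverse the cross-links, stay within the dilution series and divide the mock-subtracted Myc fraction by the FLAG fraction recovered. For example, 4% divided by 40% gives 10%. That describes the tagged fragment in this extract, however well the three experiments agree.

So I would report reciprocal recovery above mock as evidence that the ASX fragment can associate with Cyclin G in S2 cells. This design cannot give the percentage bound in wild-type embryos. For that, I would use staged embryo nuclear extracts, immunodeplete endogenous Cyclin G with a validated antibody, and measure full-length ASX in input, bound, unbound and insoluble fractions. I would vary the cross-linking and still present the result as a recovery-dependent estimate.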